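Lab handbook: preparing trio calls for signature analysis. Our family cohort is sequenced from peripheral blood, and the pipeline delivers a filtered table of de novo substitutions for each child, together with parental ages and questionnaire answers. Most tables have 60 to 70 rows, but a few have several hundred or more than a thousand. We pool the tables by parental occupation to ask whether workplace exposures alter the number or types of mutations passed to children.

Inspect the chromosomal positions of every unusually large call set before pooling anything. When a clone with a deletion dominates a parent's blood, inherited variants can be reported as new. One such family can contribute as many rows as fifteen ordinary children and create a false exposure effect.

1. Flag outliers after allowing for age, because older parents transmit more mutations. Fit expected count = b0 + b1 × paternal age + b2 × maternal age by negative binomial regression with an identity link. With N families, refer studentized residuals to a t distribution on N − 3 degrees of freedom and require P < 0.05/N.

2. Draw a position plot for each flagged child. This is the decisive step, since the artifact occupies a single region and true hypermutation is dispersed. Allele balance, validation in the child and parental depth filters cannot replace it. Nor can the count, as the evidence is too sparse to define a threshold.

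3. Examine both parents across any cluster. A low heterozygous-to-homozygous ratio relative to other samples, with scattered alternate reads in the same parent, reveals the lost haplotype. Include rejected calls, because those reads may have caused their rejection. Depth falls with a deletion but not with copy-neutral loss.

4. Resolve uncertain cases with a different parental tissue, which should still be heterozygous. Population databases also help, because many inherited alleles will be listed unless already filtered out.

5. Mask the region and compare what remains with the age prediction. Agreement means there is no sign of an increased germline rate in either parent.

6. Remove affected and low-quality families, then rerun the regression, because huge counts can obscure smaller real excesses.

7. Classify dispersed excesses before pooling. A significant excess from one parent, judged against the normal 77% paternal share, suggests germline origin. Review signatures, preconception chemotherapy and biallelic repair defects before blaming occupation. Even phasing with surplus allele fractions under 0.4 suggests postzygotic events, which should stay out of the germline pool.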